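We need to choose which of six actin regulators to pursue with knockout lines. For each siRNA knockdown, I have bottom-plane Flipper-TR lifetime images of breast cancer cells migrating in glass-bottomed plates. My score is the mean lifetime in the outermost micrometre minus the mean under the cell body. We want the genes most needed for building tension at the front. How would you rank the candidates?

Change the score before ranking, because a knockdown could abolish protrusive tension and still score well above zero. Adhesion to glass shortens lifetime by around 0.25 ns relative to free membrane, leaving an elevated 1–2 µm border even on motionless cells.

With your existing images, discard the outer 2 µm and fit the slope from there to about 10 µm behind the front. Rank genes by how much they flatten that roughly linear decline. Confirm your favourites against shape-matched cells with actin arrested (8 µM jasplakinolide, 5 µM latrunculin B, 20 µM Y-27632), subtracting their profile at each distance.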